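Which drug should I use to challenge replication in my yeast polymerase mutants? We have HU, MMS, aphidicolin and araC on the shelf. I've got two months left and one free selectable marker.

Use HU first, with MMS alongside it. Both work in ordinary yeast, so you can have results within a week and keep your marker for complementation.

1. HU is the best general challenge because it slows forks by limiting dNTPs. Try 25, 50, 100 and 200 mM in YPD, adding 5 and 10 mM for very sick or checkpoint-defective strains.

2. MMS tests replication through damaged templates, making it the better choice for suspected lesion bypass or repair defects. Use 0.005, 0.01 and 0.02%, and use plates within a day because it decays.

3. AraC is worthwhile if your question concerns proofreading or analogue incorporation. Yeast phosphorylates it poorly, so you would need to introduce human kinases. Deoxycytidine kinase (DCK) plus adenosine kinase (ADK) sensitises W303 without an added transporter on defined medium lacking thiamine, adenine, uracil and leucine. Include human ENT1 if your strains can't grow on that. The genes can go on one construct with your marker, but allow three to four weeks for building and validation. With two months left, I'd only do this if the construct is readily available.

4. Aphidicolin is the one I'd skip. It inhibits the replicative polymerases directly, but intact yeast is fairly resistant, so it usually takes high doses or efflux mutants.

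For the first experiment, adjust growing cultures to an OD600 of 0.5, make five tenfold dilutions, and spot 3 to 5 µl of each. Add drugs once the agar has cooled to about 55°C, handling MMS in a fume hood. Incubate at 30°C, or the permissive temperature for conditional alleles, and photograph on days two to four. Include the isogenic parent, two independent isolates of each mutant, and a sensitive control such as rad52. Always score against an untreated plate, since slow growth can masquerade as sensitivity.

Then repeat three times around the informative doses. If neither drug separates the strains, measure mutation rates by canavanine resistance, provided they are CAN1 (standard W303 is not). Proofreading mutants can be strong mutators while looking nearly normal on drug plates.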